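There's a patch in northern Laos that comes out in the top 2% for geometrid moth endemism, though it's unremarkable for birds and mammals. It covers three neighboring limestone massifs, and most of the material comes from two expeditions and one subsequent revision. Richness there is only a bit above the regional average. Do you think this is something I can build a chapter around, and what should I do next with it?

Possibly, but I wouldn't commit yet. Karst endemism is plausible and needn't show in vertebrates, but two expeditions and one revision can create a hotspot from species nobody has recognized elsewhere. Ordinary richness is only mildly reassuring.

1. List the species driving the score, then rerun without those described in the revision to see how much rests on it.
2. Ask the reviser what Thai, Vietnamese and Yunnan material was examined, and search BOLD and unsorted museum collections for your top ten species.
3. If they still look restricted, light-trap the massifs, nearby non-limestone forest and another karst block, matching season, elevation and effort.

Frame the chapter as a test of karst endemism against collecting history, so it stands either way. Ask about permits now, as they can take months.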